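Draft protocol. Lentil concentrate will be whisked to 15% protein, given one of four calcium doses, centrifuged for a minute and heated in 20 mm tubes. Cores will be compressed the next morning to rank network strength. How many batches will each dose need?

Comments. Before choosing a number, notice that the ranking rests on one reading with two inputs. If the unwanted input varies with treatment, replication only makes a bias precise. Merged land cover maps have this problem: a low forest score can mean few trees or disagreement between sources.

Hardness likewise reflects both network and cavities. Calcium can set the suspension just enough to retain air through centrifugation, and heating enlarges the bubbles. High doses could rank last in every batch, probably through voids, and be blamed for weakening the network. Run a pilot first.

1. Measure each gel's small-strain storage modulus at 1 rad/s, and compress matching cores.
2. Slice and photograph gels at every dose.
3. If hardness drops with growing voids but a steady modulus, base the ranking and the batch number on the modulus and its variation between batches.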